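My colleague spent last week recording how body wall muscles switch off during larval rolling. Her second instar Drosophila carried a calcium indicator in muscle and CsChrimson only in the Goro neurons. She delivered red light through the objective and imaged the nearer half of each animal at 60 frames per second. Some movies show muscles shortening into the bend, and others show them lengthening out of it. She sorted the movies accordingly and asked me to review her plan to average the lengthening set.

Her plan is sound. My one question was whether the trigger had worked against the view she needs. That happens when light through the objective excites nociceptors. Larvae roll toward the stimulated side, so a section through the near half mostly catches contraction, and relaxation becomes scarce.

Her channel, however, is expressed only in Goro. These command neurons lie downstream of the nociceptors, so she is not driving the sensory cells on one flank. Goro activation can give both views, and her movies contain both. She has no reason to change the trigger or to schedule extra sessions to offset a sensory bias.

She should proceed with the average. For each roll, she can set t0 when the ventral midline of a middle segment is centered, measure the time T until it returns, and plot the traces against (t − t0)/T. The shortening movies should stay in their own group, as she intended. Her report should list the numbers of each view and each rotation direction before exclusions, and her own yield should guide any further recording.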